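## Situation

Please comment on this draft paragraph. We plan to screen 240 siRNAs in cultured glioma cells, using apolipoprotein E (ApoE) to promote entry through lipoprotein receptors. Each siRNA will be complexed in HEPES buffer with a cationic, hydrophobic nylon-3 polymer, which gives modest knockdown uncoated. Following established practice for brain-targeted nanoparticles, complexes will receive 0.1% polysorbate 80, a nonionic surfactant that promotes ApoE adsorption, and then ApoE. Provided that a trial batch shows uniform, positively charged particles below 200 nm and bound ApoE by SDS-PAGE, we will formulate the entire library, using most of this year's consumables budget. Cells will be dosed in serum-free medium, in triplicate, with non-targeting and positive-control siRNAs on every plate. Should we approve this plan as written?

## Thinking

Your paragraph commits the budget on the strength of size, charge and bound ApoE, so the question is whether particles could pass those tests and still fail to silence. The only functional evidence comes from uncoated complexes, and the coated ones differ by both ApoE and polysorbate 80.

Competition from serum lipoproteins is not a concern in serum-free medium. Glioma cells generally express lipoprotein receptors, so a missing entry route seems unlikely too. ApoE might send more material to lysosomes, although uncoated complexes also have to escape from endosomes.

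That escape step makes me look harder at the surfactant. As I understand it, polysorbate coating was established mainly for solid polymer particles. Yours are self-assembled complexes, and a cationic, hydrophobic polymer probably relies on its hydrophobic groups both to hold them together and to disrupt endosomal membranes. At 0.1%, polysorbate 80 is far above its critical micelle concentration. It could mask those groups, draw polymer into micelles or loosen the siRNA. The coating might then increase uptake while reducing delivery to the cytoplasm, and with only modest knockdown to start from, there is little to spare.

Would your trial batch reveal that? A particle with masked hydrophobic groups could still be small, uniform, positive and coated in ApoE. Even a fluorescent uptake assay could look excellent. The positive controls on each plate would expose the failure, but only after the whole library had been formulated and the money spent. I cannot say the coating will fail, but the risk is credible, and I am sure the present criteria cannot exclude it.

I would not approve it as written. Make library formulation conditional on a small knockdown trial in your glioma cells, comparing uncoated complexes, polysorbate alone, ApoE alone and the full coating, each with positive-control and non-targeting siRNA under screening conditions. Then formulate the library with whichever version silences well enough to screen, even if that means leaving the polysorbate out.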